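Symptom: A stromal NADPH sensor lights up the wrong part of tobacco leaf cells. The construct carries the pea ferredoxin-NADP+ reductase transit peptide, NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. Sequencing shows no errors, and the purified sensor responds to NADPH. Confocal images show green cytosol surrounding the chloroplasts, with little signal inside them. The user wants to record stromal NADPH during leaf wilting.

Suspect the linker first. A length that works in vitro and in the cytosol can prevent this fusion from accumulating in organelles. Swapping transit peptides leaves that obstacle in place, and the pea peptide is adequate for a shorter fusion.

1. Rebuild with a 30-residue Gly/Ser/Ala linker. Keep the order as transit peptide, NTRC with both catalytic domains, linker and roGFP2. Expect essentially the same NADPH response. Treat stronger targeting peptides and new linker compositions as untested extras.

2. Express the 45-residue version alongside it with the same transit peptide, so that only the linker differs.

3. Image both against a chloroplast marker. Diffuse cytosolic fluorescence indicates a targeting problem, while no fluorescence could also mean poor expression or degradation. Use protease protection on isolated chloroplasts if you need proof that the protein is inside.

4. Confirm that the variant which localizes still senses. Add NADPH to the purified dimer, since the monomer is unresponsive, and perturb NADPH supply in leaf cells.

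5. Make an inactive control with the same linker by changing all four NTRC active-site cysteines to serines. Responses to dithiothreitol and peroxide do not prove sensing, because roGFP2 responds to them even in this mutant.

6. Calibrate the 405/488 nm excitation ratio by fully reducing and fully oxidizing the sensor within the chloroplasts. Record untreated tissue at matching times to reveal any drift.

The evidence for this fix is qualitative and limited to one sensor, although it applies to both chloroplasts and mitochondria. The mechanism is unknown, and the exact linker sequence may matter as well as its length. Take 30 residues as a starting point and let your images decide. For another sensor, compare two or three lengths, since excessive shortening could hinder contact between domains. Constructs meant for the cytosol need no change.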